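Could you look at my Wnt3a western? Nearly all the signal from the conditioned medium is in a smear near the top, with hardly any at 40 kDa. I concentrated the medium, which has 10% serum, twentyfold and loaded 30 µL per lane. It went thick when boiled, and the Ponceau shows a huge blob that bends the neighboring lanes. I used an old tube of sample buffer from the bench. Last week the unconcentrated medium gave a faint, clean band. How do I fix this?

You're almost certainly overloading the lane with serum protein. Medium with 10% serum contains roughly 4 mg/mL, so 30 µL of a twentyfold concentrate is around 2 mg, when a minigel lane handles about 20 to 50 µg. The blob is albumin, and that much protein overwhelms the SDS and coagulates on boiling, trapping Wnt3a near the top. Your clean band last week suggests that the medium and antibody are fine.

The old sample buffer may be contributing. DTT and mercaptoethanol go off on the bench, and Wnt3a and albumin are both rich in cysteines, so they readily form disulfide-linked aggregates when heated without enough reductant. Make fresh buffer with final concentrations of 2% SDS and 50 to 100 mM DTT, and heat at 70°C for ten minutes. Discard the samples that went thick.

For the next gel, load 10 to 15 µL of unconcentrated medium in fresh buffer, the same in old buffer, and some unboiled concentrate diluted twentyfold in fresh buffer. If only the old buffer gives a smear, it was part of the problem. If the diluted concentrate gives a clean band, concentrating did no lasting harm. Include recombinant Wnt3a if you have it, and medium from nonexpressing cells, because serum immunoglobulins can give background with some secondaries.

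For a stronger band, enrich the Wnt with Blue Sepharose. Add Triton X-100 to 1% to 1 mL of medium and rotate with 20 to 30 µL of beads for one to two hours at 4°C. Wash three times in buffered 150 mM KCl with 1% detergent, rinse once in Tris-buffered NaCl because potassium precipitates SDS, and elute in fresh sample buffer. Some albumin will come along, but much less. Avoid TCA or acetone precipitation, which concentrates the albumin too.

If you only need to confirm secretion, unconcentrated medium with an overnight primary incubation and a more sensitive ECL substrate may be enough.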